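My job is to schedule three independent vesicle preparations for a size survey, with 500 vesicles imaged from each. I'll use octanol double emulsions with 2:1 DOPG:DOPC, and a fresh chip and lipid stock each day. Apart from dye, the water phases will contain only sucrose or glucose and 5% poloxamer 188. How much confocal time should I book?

False replication would be most people's worry, but separate chips, stocks and days cover it. My timetable, though, assumes that each precursor becomes a finished object. In between comes a rearrangement of interfaces, when a generous dose of stabiliser can become destructive, perhaps by pulling unevenly on the new film.

For me that moment is octanol dewetting. I have no glycerol, and in its absence 5% poloxamer can rupture the vesicles. Booking from the droplet rate could leave me with three sessions of nearly empty fields. Nor can I borrow a survival figure, since some labs do well at 5% and others keep almost nothing, with no established explanation.

So the first booking is a short pilot. I'll label the membranes and count dye-filled vesicles per field. If there's mainly free oil and escaped dye, I'll try poloxamer at 0.1% w/v outside and 0.02% inside. I'll leave a spare day for stalled separation, for which one setup suggests confined flow around 1 mm/s or more lipid. Spinning at 2,000 × g for a minute comes last, because it broadens the size distribution. Then I'll fix one recipe for all three days and book from its measured yield.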